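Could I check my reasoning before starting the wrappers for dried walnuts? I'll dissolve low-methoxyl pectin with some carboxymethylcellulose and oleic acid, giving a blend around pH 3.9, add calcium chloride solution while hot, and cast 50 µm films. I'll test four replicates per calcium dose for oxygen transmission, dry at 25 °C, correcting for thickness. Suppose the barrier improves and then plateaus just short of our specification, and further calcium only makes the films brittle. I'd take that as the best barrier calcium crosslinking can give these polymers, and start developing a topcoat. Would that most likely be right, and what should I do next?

What would the plateau tell me? It would show that more calcium no longer helps this blend. Does that mean the polymers are fully crosslinked? Only if their binding sites were available in the first place.

Could the plateau be a measurement artifact? Four replicates and thickness correction make that less likely. Dry testing removes humidity as a variable. Could calcium have caused lumpy early gelation? Adding it hot reduces that risk. Could oleic acid be letting oxygen through? It probably contributes, but its amount is the same at every dose.

What about pH 3.9? Calcium binds to ionized carboxyl groups. Pectin has an apparent pKa near 3.5, and carboxymethylcellulose is somewhere around 4 to 4.5. So a sizeable share of the pectin groups, and probably most of those on the cellulose, would be protonated. Pectin junctions need runs of charged groups, so these interruptions matter. Calcium can displace some protons, but that lowers the pH further.

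Doesn't brittleness show that crosslinking is complete? Not necessarily. Excess salt and uneven junctions can also make a film brittle. I could see both the plateau and the cracking while many potential sites remain unused.

Would raising the pH help? Around pH 5 to 5.5, most groups on both polymers should be charged. That could give a more complete network. Is there a cost? Hot pectin degrades faster as pH rises, and oleic acid may begin to bind calcium. So I would stay in that range and keep the hot step short.

Would your reading most likely be right? I doubt it. The plateau would more likely be the limit at pH 3.9. I am fairly confident about the binding chemistry, but less sure that the gain will meet your specification. I would adjust the blend to about pH 5.5 before adding calcium and repeat the dose series alongside the original. Start the topcoat only if that also falls short.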